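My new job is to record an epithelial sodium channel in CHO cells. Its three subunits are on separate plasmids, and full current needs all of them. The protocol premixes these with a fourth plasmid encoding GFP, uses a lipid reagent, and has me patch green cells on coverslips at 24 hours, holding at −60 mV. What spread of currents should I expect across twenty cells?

I'd be choosing cells by one property and inferring three others. Where a procedure reaches cells unevenly, that sort of inference quietly mixes unlike cells into one class. Cortical tracing has this trouble: small injections miss the earliest-born neurons, and assigning all unlabelled cells to another projection class gives a false birth order.

For me, the misassigned cells would be green but short of a subunit. I'd expect some full currents and some tiny ones, with a mean that undersells the channel.

In lipofected A549 cells, only about a third of expressers show all of four plasmids, and about half show all of three, despite thousands of copies per cell. Extra DNA doesn't fix it, and the cause is unknown. That evidence is narrow, so for CHO cells this is only a suspicion.

To settle it, I'll drop the separate GFP plasmid and put a different reporter on each subunit plasmid. A flow pilot, with thresholds from mixes omitting each in turn, should show how often all three appear together. Then I'll patch only cells with all three colours.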